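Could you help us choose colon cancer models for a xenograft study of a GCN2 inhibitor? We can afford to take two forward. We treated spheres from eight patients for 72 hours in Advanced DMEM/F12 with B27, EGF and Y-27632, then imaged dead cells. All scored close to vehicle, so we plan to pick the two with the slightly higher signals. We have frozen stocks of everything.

Death in this assay arises in the sphere's interior, where limited nutrient supply can make cells rely on GCN2 even in rich medium. Your Y-27632 can keep those cells alive despite the inhibitor, so your ranking may reflect noise. I would postpone choosing and do the following.

1. Thaw all eight, allow three days for compaction, and wash the spheres.
2. Cross drug or vehicle with the presence or absence of Y-27632. Verify that removal alone does not damage or loosen them.
3. Image centres and edges separately after 72 hours, subtract background, and rank by core death above the corresponding vehicle without Y-27632. Confirm apoptosis with cleaved PARP.
4. Sequence TP53 and include a known wild-type responder, as loss of function appears to prevent killing.
5. Before rejecting a model, show that the compound stops starvation from inducing ATF4. Keep glutamine restriction exploratory and out of the ranking, because inhibition kills starved cells in some hands and protects them in others.

Masking has limited support and labs' experiences differ, so let this comparison show whether it affects your models before you commit animals.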